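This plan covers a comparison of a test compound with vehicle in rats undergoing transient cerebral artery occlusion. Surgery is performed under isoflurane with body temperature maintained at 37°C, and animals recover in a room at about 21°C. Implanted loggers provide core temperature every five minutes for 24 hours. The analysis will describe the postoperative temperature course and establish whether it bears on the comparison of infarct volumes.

These records arise from animals that lose heat support before regaining full thermoregulation, which can lag well behind isoflurane clearance. Without warming, we expect all arms, including vehicle, to reach roughly 34.5°C about 45 minutes after waking and recover over several hours. No offsetting fever will be assumed, since even warmed hypertensive rats typically stay around 37–38°C after filament occlusion. The expected dip is extrapolated from limited evidence in rats without stroke, so a sham and stroke pilot will check it.

Traces will be aligned to waking. For each rat, we will extract the minimum, time to minimum and minutes below 36°C, because averaging curves blunts the troughs. We will report absolute values, treatment differences and cage-side air temperature. Similar groups will not be presumed normothermic.

Main-study cages will sit half over 37°C mats for about six hours, and longer if the 24-hour traces show renewed cooling. Because shared cooling might enhance a drug's effect, efficacy will be claimed only if it holds under measured normothermia.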